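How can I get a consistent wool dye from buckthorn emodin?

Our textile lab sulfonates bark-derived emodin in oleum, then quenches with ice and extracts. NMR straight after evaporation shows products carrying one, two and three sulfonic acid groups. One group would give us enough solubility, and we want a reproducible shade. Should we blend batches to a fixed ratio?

Stir each entire crude, unneutralized, in acetonitrile/hexane for about three hours at room temperature before purifying it. Blending would rely on ratios that are still moving, because sulfonation reverses outside oleum. Both the doubly and triply substituted dyes convert essentially completely to the same monosulfonic acid, so you get one colorant. What controls the rate has not been pinned down, so check each batch by NMR at one and three hours, including both layers and solids. With an internal standard, confirm that the product grows, polysulfonated signals vanish and emodin does not return.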